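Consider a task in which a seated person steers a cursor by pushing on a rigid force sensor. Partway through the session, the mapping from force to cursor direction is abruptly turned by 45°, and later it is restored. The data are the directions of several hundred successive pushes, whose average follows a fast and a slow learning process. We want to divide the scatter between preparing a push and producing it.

The standard fit fixes both variances, so it mistakes extra early planning scatter for execution noise. Instead, write direction as slow state plus fast state plus execution noise: y = x_s + x_f + v. If fast updates carry independent additive and proportional noise, their variances sum:

Var(w_f) = s² + κ²x_f².

Fit this by Kalman likelihood. State disturbances persist, making neighboring deviations agree, whereas execution errors provoke opposite corrections. Therefore, windowed lag-one autocovariance around the noise-free trajectory should rise early, while error-dependent execution noise would lower it. Evidence for scaling is limited, so check this against simulations of both, since AIC discriminates less clearly.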